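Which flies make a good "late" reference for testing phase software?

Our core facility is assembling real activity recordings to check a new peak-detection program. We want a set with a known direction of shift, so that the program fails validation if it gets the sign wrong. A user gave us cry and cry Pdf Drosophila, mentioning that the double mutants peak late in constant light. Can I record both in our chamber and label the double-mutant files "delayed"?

Record both stocks at several brightness levels before labeling any files. In flies missing CRY and PDF signaling, the direction of the difference depends on the light. They can look several hours late in a dim chamber and several hours early in a bright one, so you could fail a program for giving the correct answer. The cry stock will look much the same in either chamber. Both stocks still sense light visually, although why PDF loss makes phase so sensitive is unsettled.

Start with about 30 flies of each stock at each of roughly 30, 300 and 1,000 lux. Put the meter at the tubes, keep temperature and prior entrainment the same, and save lamp type and irradiance, if available, with the files.

Collect nine days, but establish reference peaks independently of the new program by fitting a cosine to each fly's second day. The double mutants lose their rhythm after four or five cycles, so later peaks make poor references. Include period and rhythmicity for each condition. Expect periods about two hours short, which adds some drift even on day two, and perhaps over half the mutants scoring arrhythmic from day three onward.

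Next, average the peaks on a circle. Convert hours to angles by multiplying by 2π/24, take atan2(mean sine, mean cosine), and convert back. For each light level, subtract control from mutant and wrap the result x as ((x + 12) mod 24) − 12. Bootstrap the flies to see whether that value changes between levels. Where it jumps by nearly twelve hours, record at intermediate levels, because the direction is ambiguous.

Finally, repeat the series, since a couple of hours of variation between runs is normal. Unless the sign holds everywhere, use labels such as "later than cry, day two, 30 lux," each verified for that particular recording.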